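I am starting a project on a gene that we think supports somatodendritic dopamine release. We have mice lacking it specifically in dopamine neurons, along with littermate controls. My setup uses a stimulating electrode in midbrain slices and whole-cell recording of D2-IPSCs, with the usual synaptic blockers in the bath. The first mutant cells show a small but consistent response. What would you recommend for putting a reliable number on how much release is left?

Ordinarily people divide the mutant amplitude by the control amplitude, but that overstates survival. Both contain D2 current driven by norepinephrine axons near the electrode. Your deletion leaves those axons working, so a modest addition in controls can be roughly half of what you see in mutants. Because the receptors are shared, neither sulpiride subtraction nor normalizing to an agonist helps.

I would put every cell of both genotypes through three stages, stimulating each minute and averaging three steady peaks per stage.

1. Collect a baseline, B.
2. Suppress the norepinephrine input with about eight minutes of the α2 agonist UK14,304 at 1 µM, giving U.
3. Exchange it for the antagonist idazoxan at 1 µM for equally long. A rebound toward B argues against rundown.

Your estimate is 100 × mean U(mutant) / mean U(control), calculated from mouse averages. Bootstrap the mice and show the baseline ratio too.

The input's size has not been widely mapped, so inspect B − U, which should be similar across genotypes. Describe the result as UK14,304-resistant D2 transmission.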